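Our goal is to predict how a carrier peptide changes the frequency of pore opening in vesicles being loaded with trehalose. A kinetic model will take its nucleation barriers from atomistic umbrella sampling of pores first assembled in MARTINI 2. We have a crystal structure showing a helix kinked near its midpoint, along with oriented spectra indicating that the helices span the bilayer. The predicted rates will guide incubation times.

Assign helical structure to every residue before generating any coarse-grained pores. A turn copied from the crystal would permit U-shaped peptides that persist after backmapping and stabilize pores less. The resulting profile can look converged while lying tens of kJ/mol higher. Since the rate scales as exp(−ΔG‡/RT), each 6 kJ/mol added to the barrier slows predicted opening about tenfold at room temperature.

We will allow 5 µs for peptides to line the initial defect, open it in 500 ns stages, and relax each window for another 500 ns. Atomistic windows, in which the peptide can bend freely, will last about 50 ns, with the first 10 ns omitted from weighted histogram analysis. Three independent preparations and a bare bilayer will supply the barriers.

The helical default rests on limited evidence, and reports from other labs are mixed. Before calculating rates, we will therefore inspect tilts and count spanning and U-shaped peptides at both resolutions. If affordable, hinged runs will provide a separate sensitivity estimate. Incubation times will remain provisional until checked against measured loading.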